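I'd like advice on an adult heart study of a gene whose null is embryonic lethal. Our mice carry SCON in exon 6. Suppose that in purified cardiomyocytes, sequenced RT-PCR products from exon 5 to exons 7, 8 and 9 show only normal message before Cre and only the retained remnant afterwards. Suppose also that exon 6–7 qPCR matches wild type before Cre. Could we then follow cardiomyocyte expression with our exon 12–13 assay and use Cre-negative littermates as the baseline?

Relying on a distant assay is routine, though it overstates intact message when the cassette's donor bypasses the end of its host exon and joins the following one. That happens with some alleles, and findings are not uniform across labs, which is why each needs examining in the cells of interest.

The results you describe would be that examination. Three primer pairs anchored in exon 5 would each have had the chance to reveal a shortened product. Finding only normal splicing before Cre and only retention afterwards, with the exon 6–7 junction at its wild-type level beforehand, means the allele works as designed in cardiomyocytes.

Calculate expression as 100 × 2^(−ΔΔCt), using a stable reference gene and the Cre-negative group as calibrator. Remaining signal can include remnant-bearing messages with their stop codons, so confirm protein loss as you would for any knockout, and keep your normal control for Cre itself. On those results, proceed with the exon 12–13 assay and the littermate baseline.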